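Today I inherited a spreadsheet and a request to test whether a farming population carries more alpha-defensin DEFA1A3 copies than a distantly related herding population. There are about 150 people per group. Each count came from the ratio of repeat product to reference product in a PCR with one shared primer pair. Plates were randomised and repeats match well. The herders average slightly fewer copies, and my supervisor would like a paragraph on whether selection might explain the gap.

Before I think about selection, I need to know whether the herders have fewer copies or just fewer that these primers can amplify. A primer-site variant could hide one copy in each carrier, reproducibly. If it is commoner among herders, it creates a population difference that randomised plates cannot remove and a t-test cannot recognise.

How large could that be? With a per-copy dropout frequency q, the mean falls by about qN. Supposing q were 0.05 in one group and zero in the other, eight copies would average 7.6. That is only arithmetic, since I don't know q for either group.

So I'll request two further ratio assays with separate primer sites and different references, run on both groups, tidy samples included. I'll tabulate signed differences by population and look for people who are one lower in the original assay alone. Their primer sites get amplified from outside, cloned and sequenced.

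I'll compare the populations using confirmed counts. Meanwhile, the entries stay unchanged, a seven means "7 detected, 8 not excluded", and the selection paragraph waits.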